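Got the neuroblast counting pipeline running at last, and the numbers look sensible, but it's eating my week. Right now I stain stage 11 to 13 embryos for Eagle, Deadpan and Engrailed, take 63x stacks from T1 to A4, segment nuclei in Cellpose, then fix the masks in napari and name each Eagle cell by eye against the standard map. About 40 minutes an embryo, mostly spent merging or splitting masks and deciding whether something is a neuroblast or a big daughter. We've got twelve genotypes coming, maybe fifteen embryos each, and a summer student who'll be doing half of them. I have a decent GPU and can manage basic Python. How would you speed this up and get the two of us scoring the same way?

Stop correcting masks and score points instead, since counts and identities don't need accurate outlines. Have a script keep Cellpose objects positive for Eagle and Deadpan, then load their centroids into a napari points layer with keys for add, delete and name. Crop to the cord and run segmentation overnight. I'd aim for ten minutes an embryo, which would cut 120 hours to 30.

Mark the midline and Engrailed stripes so the script can suggest names. NB6-4 and NB7-3 are Engrailed-positive, with NB6-4 more lateral, while NB2-4 and NB3-3 are negative and more anterior. The standard map omits a fifth Eagle neuroblast in the thorax, provisionally NB3-4, which occupies NB3-3's expected position, so don't merge it away or call it a daughter. Add Msh to name them: NB3-3 is negative, with Msh-positive NB3-4 medial and NB2-4 anterolateral. Check by hand how often you detect all five in wild type.

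If detection is poor, check the diameter and z anisotropy, then fine-tune Cellpose on slices you've already corrected. If that takes over a day, just click the cells by hand.

For consistency, write a one-page guide with example images, defining neuroblasts by nuclear diameter, depth and Deadpan intensity relative to their neighbours. Allow an "uncertain" category, and narrow the window to stage 12 if you can, because NB7-3 forms late and daughters accumulate. If big daughters remain troublesome, add Prospero, which is nuclear in them, but give Msh priority for channels.

Both score the same ten embryos independently, including mutants, and refine the rules until you agree on roughly 90 percent of cells. Then blind the filenames, split every genotype evenly between you, and double-score one embryo in ten to catch drift.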